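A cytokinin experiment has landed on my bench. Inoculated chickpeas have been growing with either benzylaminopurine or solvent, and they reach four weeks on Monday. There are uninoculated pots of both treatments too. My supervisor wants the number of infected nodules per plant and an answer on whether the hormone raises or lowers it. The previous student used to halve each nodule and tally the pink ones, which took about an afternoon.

I first need to ask what else could be pink. Cytokinin alone can give chickpea pseudonodules whose centres redden as they mature, with no rhizobia inside. Peripheral vasculature occurs in both kinds, so that will not help. If pink pseudonodules were as common as infected nodules, the old tally would double my treated count and might conceal inhibition.

I therefore need to see cells, even in the pinkest specimens. I will count every structure, section through the centres and apply 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents mean infected. Several sections containing only smaller cells, unstained inside, mean uninfected, however dark the walls. Anything decayed is unscorable.

Inoculated solvent pots supply my positive reference, and uninoculated hormone pots my negative. Since evidence for the pink colour is only qualitative, I will look for it in those negatives. Uninoculated solvent pots will flag contamination.

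If there are too many, I will sample randomly within each plant and multiply its total by its sample's infected fraction, never borrowing another treatment's fraction.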